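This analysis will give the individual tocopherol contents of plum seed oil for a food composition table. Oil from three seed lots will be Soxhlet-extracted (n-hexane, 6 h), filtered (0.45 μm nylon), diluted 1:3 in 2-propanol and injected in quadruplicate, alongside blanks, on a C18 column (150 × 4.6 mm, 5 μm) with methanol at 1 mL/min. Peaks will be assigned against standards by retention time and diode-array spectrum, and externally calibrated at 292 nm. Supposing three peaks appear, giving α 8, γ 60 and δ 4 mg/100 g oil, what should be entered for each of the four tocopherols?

Absorbance at 292 nm comes from the chromanol ring shared by all four tocopherols, so their individual measurement depends on chromatographic separation. A conventional C18 column in methanol separates them mainly by the number of ring methyl groups: δ has one, β and γ have two, and α has three. The positional isomers β and γ essentially coelute, and their spectra are too similar for the diode array to expose a mixture reliably.

Three peaks would therefore appear whether β were absent or made up much of the middle peak. Plum seed oil is probably dominated by γ, but even a 5% share of β would be 3 mg/100 g, comparable to the δ entry. Blanks and repeat injections cannot reveal this, whereas a mixed β and γ standard would demonstrate the overlap.

The table should list α-tocopherol as 8 and δ-tocopherol as 4 mg/100 g oil, with β + γ together as 60 mg/100 g oil, quantified as γ. Individually, β and γ should be marked "not separately determined", and β must not be entered as zero or "not detected". Four individual values require reanalysis on normal-phase silica or a pentafluorophenyl column shown to resolve the pair.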